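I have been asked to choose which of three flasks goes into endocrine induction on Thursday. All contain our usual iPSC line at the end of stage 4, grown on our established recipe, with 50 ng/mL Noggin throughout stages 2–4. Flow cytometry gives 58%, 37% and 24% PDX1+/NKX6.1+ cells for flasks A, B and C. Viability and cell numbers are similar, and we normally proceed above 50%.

The natural first move is to take the flask with the most double-positive cells. Is there any reason to distrust that count here?

It can mislead when progenitors are made without BMP inhibition. The double-positive cells may then carry an intestinal program and give very few endocrine cells. For such flasks I would add CDX2 to the stain and divide triple-positive cells by all PDX1+/NKX6.1+ cells before ranking anything.

These flasks, however, had Noggin through all three stages, which is the treatment that holds that program down. Neither the line nor the recipe has changed, so the ordinary ranking will do.

I will confirm that the three files use the same live, single-cell gates and that the marker thresholds fit the negative control. Provided they do, flask A goes forward, since it alone clears our usual mark. I will record B and C as below specification, start induction on Thursday, and measure C-peptide+/NKX6.1+ cells at the end as we always do.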